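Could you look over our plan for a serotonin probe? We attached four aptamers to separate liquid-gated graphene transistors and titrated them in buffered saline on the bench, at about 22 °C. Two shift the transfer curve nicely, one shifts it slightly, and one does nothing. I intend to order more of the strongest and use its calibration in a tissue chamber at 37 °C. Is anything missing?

Repeat the comparison at controlled temperatures before ordering. Your transistors sense DNA rearranging near the surface, and temperature changes the fold it starts from. An aptamer already in its binding shape can bind silently, while another starting shape can reverse the signal. Your bench ranking could therefore be wrong at 37 °C.

1. Prepare three devices per aptamer, including the silent one, plus nonspecific DNA controls with matched loading.
2. Hold them at 21, 25, 35 and 37 °C, obtaining a stable blank each time.
3. Add ascending serotonin concentrations, allowing 15 minutes each. Record R, the curve's voltage shift from that temperature's blank, with its sign.
4. Where R clearly exceeds the controls, fit R = Rmax·c/(KD + c), using free concentration c. KD is an apparent affinity.
5. Add temperatures around any null or reversal, and use calorimetry to see whether binding survives there.

Order the aptamer with a strong response of constant sign across your chamber's range. Evidence for this behavior comes from cortisol aptamers in gels, so your series must establish whether it occurs on graphene.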